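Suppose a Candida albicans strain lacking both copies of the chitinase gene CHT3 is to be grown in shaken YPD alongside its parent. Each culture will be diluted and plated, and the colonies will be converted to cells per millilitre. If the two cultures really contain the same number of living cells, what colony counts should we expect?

Expect fewer colonies from the mutant. The size of the shortfall follows from how a colony arises.

A colony grows wherever a viable particle lands, however many cells that particle holds. Without Cht3, mothers and daughters stay attached in YPD broth, at either 30°C or 37°C, so many mutant particles are clusters.

Let a millilitre contain P particles, and let f(k) be the fraction with k cell bodies. The mean number of cells per particle is m = Σ k × f(k), and the number of cells is N = mP. If essentially all particles grow, plating measures P, which is N/m. For equal N, therefore:

mutant count / parent count = m(parent) / m(mutant).

If the mutant's m were four times the parent's, it would give a quarter as many colonies with no loss of viability. Dilution leaves m in the equation, so more dilutions or replicate plates cannot remove the error.

The equation tells you what to do.

1. Measure m. Under the microscope, score a few hundred particles of each strain, and divide total cell bodies by particles scored.

2. If the mutant clusters, try to lower its m. It shows no evident separation defect on Winge agar (0.3% yeast extract, 0.2% glucose and 2% agar, w/v) at 30°C, probably owing to those growth conditions as a whole. Grow both strains on it at 30°C for 24 hours, restreak onto fresh plates for 14 hours, then collect, wash and resuspend in PBS. Add no broth subculture, and do not substitute liquid Winge, which is used to induce filaments.

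3. Measure m again, blind, alongside both strains grown in YPD at 30°C and washed identically. The broth-grown mutant should cluster. If it does not, check the strain and your scoring.

If the plate-grown strains match, use those suspensions. If the mutant's m is still higher, report N = mP for each strain, and treat the suspensions as different inocula.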